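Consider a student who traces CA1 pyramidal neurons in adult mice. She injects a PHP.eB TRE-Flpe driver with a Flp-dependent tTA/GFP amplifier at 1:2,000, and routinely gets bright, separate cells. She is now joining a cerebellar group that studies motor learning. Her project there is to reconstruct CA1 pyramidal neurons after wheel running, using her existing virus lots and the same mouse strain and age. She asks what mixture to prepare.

She should prepare her usual 1:2,000 mixture, with the amplifier as concentrated as before. Let us see why that is enough.

You will remember that a recipe can fail when it moves between cell types. Labelling begins when a little Flpe leaks from the driver and recombines an amplifier, and the chance of this depends on genome copies, promoter activity and TRE leakiness. Purkinje cells want something near 1:30, so a hippocampal mixture can leave them almost entirely dark. Trouble also comes from diluting the whole mixture, since switching on falls nonlinearly with genomes per cell.

Now look at what she will actually inject. Her colleagues study the cerebellum, but her target is still CA1, and her stocks and mice are unchanged. Her ratio lies within the usual CA1 range of 1:10,000 to 1:1,000, and she already knows it works. Raising it to 1:30 would only crowd the field with overlapping dendrites.

So she injects about 250 nl, waits three weeks, checks native fluorescence and traces isolated cells slightly away from the injection centre.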